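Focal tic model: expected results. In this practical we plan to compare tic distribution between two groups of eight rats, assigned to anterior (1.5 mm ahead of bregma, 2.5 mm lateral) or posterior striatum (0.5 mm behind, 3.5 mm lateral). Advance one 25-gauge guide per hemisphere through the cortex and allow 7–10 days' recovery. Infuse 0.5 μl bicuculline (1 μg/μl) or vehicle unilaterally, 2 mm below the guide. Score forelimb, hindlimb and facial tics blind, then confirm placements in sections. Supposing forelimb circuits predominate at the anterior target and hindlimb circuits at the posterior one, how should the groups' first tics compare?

Bicuculline blocks GABA-A receptors, disinhibiting a small region of striatum around the injector tip. Because the striatum receives an ordered map of inputs from motor cortex, the first tics appear in the body part represented there, on the opposite side.

The two groups' guides do pass through different patches of cortex, which might seem another way to select the affected limb. However, each track is only about half a millimetre wide, has had at least a week to heal, and ends 2 mm above the infusion. The tracks alone would have to provoke jerks, or destroy enough of a limb's representation to redirect them. Such narrow injuries are unlikely to do either, and vehicle infusions would reveal movements caused by the tracks themselves.

The anterior group should therefore show mainly contralateral forelimb tics first, and the posterior group mainly contralateral hindlimb tics. Expect brief, repetitive jerks beginning within minutes, and essentially none after vehicle. Other body parts, including the face, may join in as the drug spreads, so the first tics give the clearest comparison.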